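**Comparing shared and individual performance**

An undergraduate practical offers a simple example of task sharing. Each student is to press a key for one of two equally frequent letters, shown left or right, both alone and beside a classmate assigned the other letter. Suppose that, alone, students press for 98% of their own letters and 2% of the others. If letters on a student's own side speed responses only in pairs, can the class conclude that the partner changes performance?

A solo control fails when subjects answer everything, as capuchins with only two-choice joystick training do. Accuracy is then fixed at 50% on both trial types. Results differ between laboratories, so a control is judged by its own subjects' response rates.

Here, rates of 98% and 2% show that the students withhold selectively, and their reaction times are free to vary with letter position. The usual comparison holds. The class should calculate incompatible minus compatible reaction time on correct presses, compare conditions within students, and report a reliably larger paired difference as an effect of the partner.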